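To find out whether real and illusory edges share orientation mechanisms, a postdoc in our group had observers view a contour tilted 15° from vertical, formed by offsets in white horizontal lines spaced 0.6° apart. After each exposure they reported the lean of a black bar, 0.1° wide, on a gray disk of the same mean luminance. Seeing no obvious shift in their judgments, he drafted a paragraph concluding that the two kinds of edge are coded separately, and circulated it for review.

The size of a tilt aftereffect depends partly on how closely the test's background resembles the adaptor's. His lines disappeared at test, and equating mean luminance does not compensate for that. The conclusion is therefore premature.

He should redraw the black bar over unbroken horizontal lines with the inducers' width, spacing and luminance, in the same field and aperture. These lines belong midway between the adaptor's line positions, with no offsets. A second version should leave a 0.5° clear strip around the bar to rule out intersections, with line ends jittered by up to 0.3°. Gray and short, jittered vertical lines then serve as mismatched comparisons at equal mean luminance, with total line length equated between the short-line versions.

Each background needs its own unadapted baseline. He should fit logistic curves, subtract baseline midpoints from adapted midpoints, and compare backgrounds within observers across counterbalanced blocks. The slopes will show whether lines merely make judgments harder.

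Any recovered transfer will probably be much smaller than a bar-to-bar reference. The supporting evidence involves few observers, so he must estimate its size himself.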